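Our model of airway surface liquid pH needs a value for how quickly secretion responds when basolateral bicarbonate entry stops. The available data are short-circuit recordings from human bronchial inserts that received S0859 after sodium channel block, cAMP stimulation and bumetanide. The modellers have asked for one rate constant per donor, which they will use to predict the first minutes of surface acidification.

A rate fitted to the whole trace would pass a false lag into the pH prediction. S0859 briefly raises current even with CFTR blocked. CaCCinh-A01 inhibits this small rise, which tentatively implicates calcium-activated chloride channels.

1. Repeat the protocol on each donor's spare inserts with CFTRinh-172 added before stimulation, because the rise has no established size or duration.
2. Discard the interval it occupies from the test traces, so that opposing responses are not fitted as one.
3. If the model needs that interval, subtract the baseline-corrected blocked trace, provided it returns to baseline. One that settles lower contains real, CFTR-independent inhibition. You can instead record again with apical CaCCinh-A01, after verifying that it abolishes the rise and leaves CFTR current intact.
4. Fit I(t) = I∞ + A·exp(−t/τ), where I∞ is the final current and A the decaying part. Supply k = 1/τ as an apparent rate, since it includes drug access.
5. Withhold k if it drifts with later fitting windows or the rise hides most of the fall. Supply plateau inhibition instead.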